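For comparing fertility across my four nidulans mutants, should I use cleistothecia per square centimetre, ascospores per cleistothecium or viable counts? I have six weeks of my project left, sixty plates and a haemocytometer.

I would use ascospores per cleistothecium as the main measure, since mutants can make plenty of nearly empty fruiting bodies. Record density from the same plates, as it costs only a few photographs.

1. Set up four plates of each mutant and the parent now, using twenty in total. Use one batch of medium at a fixed volume and spread about 100,000 conidia per plate, with an independent suspension for each replicate. Incubate in the dark at 37 °C, taping after a day or two.
2. Start another twenty a week later as an independent repeat.
3. At three weeks, count cleistothecia in three preselected 1 cm squares per plate.
4. Pick ten per plate without favouring large ones, roll them clean on water agar and crush them together in 200 µL of 0.05% Tween 80. Count both chambers, diluting as needed, and treat each plate as one replicate.
5. Use the last twenty plates for viability, spreading about 200 fresh spores on two plates per strain per run. Count colonies after two to three days.

That leaves over a week for analysis. Density becomes the better headline measure if a mutant makes few but well-filled cleistothecia, while viable counts matter most if you suspect faulty meiosis despite normal spore numbers. Multiplying density by spores per cleistothecium also gives you overall output per square centimetre.

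Taping can understate fertility in the occasional mutant, such as an hmbB deletion, which seems to need milder oxygen restriction. If one has only tiny, empty cleistothecia at two weeks, spare two plates to point inoculate it and the parent on deep, untaped complete medium (40 to 45 mL per 9 cm dish), then check the colony edges three weeks later.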